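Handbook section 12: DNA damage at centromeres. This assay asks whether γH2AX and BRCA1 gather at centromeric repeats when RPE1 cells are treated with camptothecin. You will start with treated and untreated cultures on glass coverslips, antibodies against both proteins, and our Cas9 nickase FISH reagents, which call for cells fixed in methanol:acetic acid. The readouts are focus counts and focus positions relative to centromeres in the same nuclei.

**Finish both antibody incubations before any acid touches the cells.** Starting with the FISH fixative extracts histones, costing roughly two-thirds of γH2AX foci after heavy damage and nearly all after mild damage. Completed staining survives.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, then wash in PBS. This retains histones, although weakly bound proteins may be lost.
2. Block in 1% BSA to limit background, and apply primary antibodies overnight at 4°C.
3. Wash and apply fluorescent secondaries for one hour at room temperature, so that staining is complete. Alexa Fluor 488 and 555 are suitable.
4. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C to prepare for FISH. Wash three times in PBS. Leave out formaldehyde, since the staining needs no protection and crosslinks probably hinder Cas9.
5. Carry out nickase binding, helicase unwinding and probe hybridization at 37°C. Do not assume the staining would tolerate heat denaturation.
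6. Image about 50 cells per condition per replicate, then adjust for the variance you see. Counts should resemble those after methanol alone, so no allowance for lost foci is needed.
7. Set thresholds on fully processed samples, because contrast may drop to about a third. Measured colocalization can also fall, so compare conditions only within one protocol.
8. Validate each new antibody, since the evidence is thin and other labs report mixed results. Compare methanol alone, acid before staining and acid after staining at 0, 1, 10 and 100 μM etoposide for two hours. Acid after staining should match methanol alone. Low doses expose losses best.
9. Include H2B as a retention control. It should follow the DNA stain, and diffuse peripheral signal suggests extraction. Do not rely on 53BP1, which stays faintly visible despite histone loss.
10. Recount after the complete FISH procedure, because retention beyond the acid step is less well established.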